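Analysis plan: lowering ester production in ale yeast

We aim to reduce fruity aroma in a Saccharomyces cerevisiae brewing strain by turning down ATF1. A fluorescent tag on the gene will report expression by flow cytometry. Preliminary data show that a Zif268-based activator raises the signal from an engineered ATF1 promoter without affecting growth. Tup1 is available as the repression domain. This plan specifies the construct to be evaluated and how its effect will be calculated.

We will build the repressor on TetR, placing four tet operators in the target promoter. Reusing Zif268 could leave no colonies to analyse, despite the healthy activator strain. Its Tup1 fusion can halt growth even at moderate expression, probably because its short site also occurs near essential genes. TetR–Tup1 normally permits growth, but evidence across strains is thin, so we will first compare colony formation with empty vector in our brewing background. Fold repression will be background-subtracted fluorescence from the modified promoter without repressor, divided by that with repressor.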